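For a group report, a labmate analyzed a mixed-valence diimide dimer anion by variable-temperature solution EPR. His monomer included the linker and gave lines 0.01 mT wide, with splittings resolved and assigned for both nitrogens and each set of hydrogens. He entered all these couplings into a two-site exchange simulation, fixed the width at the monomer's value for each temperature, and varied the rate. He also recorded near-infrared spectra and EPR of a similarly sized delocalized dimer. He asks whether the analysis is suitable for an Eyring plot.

His approach is sound. Borrowing a monomer's line width goes wrong when that width contains unresolved proton couplings. Hopping averages those couplings, so the dimer's lines can narrow in a way the simulation does not allow. In that case, one measures the hidden couplings by ENDOR, exchanges them explicitly and refits the residual width.

His monomer resolves every set of hydrogens, and he has already included them all. The width he borrowed is therefore already the residual width. ENDOR is not needed, and he can finish in the ordinary way.

1. Keep the couplings and width fitted to the monomer at each temperature. Since this compound includes the linker, it is an appropriate model for one site.
2. Assign that full set of nuclei to each half of the dimer, with each nucleus coupled only while the electron resides on its half.
3. Hold the widths fixed and optimize k alone, inspecting the residuals across the whole spectrum.
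4. Move k above and below its best value until the root-mean-square deviation has grown by 5%, and report that interval. If faster rates fit equally well without limit, report only a lower bound.
5. Examine the delocalized reference for broadening on cooling. Drop any affected temperatures, since slow tumbling there could be mistaken for slower electron transfer.
6. Compare the near-infrared bands of monomer and dimer to confirm that a localized, hopping charge is a reasonable description. EPR narrowing cannot settle this by itself, and the model would not apply to coherent delocalization.
7. Plot ln(k/T) against 1/T for the retained rates. The slope is −ΔH‡/R, and the intercept is ln(k_B/h) + ΔS‡/R, assuming a transmission coefficient of one.

These last checks use data he already has. His existing fits can stand, with no additional measurements or changes to the spin model.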